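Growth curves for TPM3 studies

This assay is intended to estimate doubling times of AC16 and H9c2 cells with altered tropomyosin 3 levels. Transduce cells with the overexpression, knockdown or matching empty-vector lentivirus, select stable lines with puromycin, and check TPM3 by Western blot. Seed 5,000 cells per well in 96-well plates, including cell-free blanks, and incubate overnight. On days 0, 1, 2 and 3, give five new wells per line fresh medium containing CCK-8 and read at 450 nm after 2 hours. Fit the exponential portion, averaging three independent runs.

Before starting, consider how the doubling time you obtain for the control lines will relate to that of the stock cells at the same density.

Your control lines will differ from the stocks in having been transduced and selected, so it is fair to ask whether that alone changes growth. An integration can disrupt a growth gene, but a selected pool contains many independent insertion sites, and their individual effects largely average out. To shift the doubling time appreciably, a burden would have to affect most of the cells. The stress of infection and selection can do that briefly, but it normally fades within a few passages, and expressing the resistance gene costs little. I would be more concerned if you picked single clones or had very few survivors, and nothing in your plan suggests either.

The other consideration is crowding. Five thousand cells per well is roughly 15,000 per square centimetre, so these fairly large cells may approach confluence, or the top of the CCK-8 range, by day 3. Including a flattened last point would lengthen the apparent doubling time. You are fitting only the exponential portion, though, and stock cells seeded at the same density face the same limit, so this should not separate them.

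I would expect each empty-vector line to double at about the same rate as its own AC16 or H9c2 stock, with any difference comparable to ordinary variation between runs. Once the lines have recovered from selection, and are assayed in the same medium at similar passage, they are a sound baseline for judging TPM3 overexpression and knockdown, particularly as any small vector effect is shared with the test lines.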